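Cells in a poor state can lose the very feature by which we find them. That connects two things I've been reading.

After vaccination against a self antigen, receptor-binding probes can reveal fewer specific T cells in a tumor than a test of cytokine production does. The impaired cells probably have too few receptors, or ones too weak, to hold the probe.

And in cultures where a fluorescent virus fuses and kills cells, the worst-hit cells go dark, though some stay attached. Fluorescence scores them as uninfected, while a nuclear stain exposes the fused masses. Each time, it takes a second way of looking to reveal the omission.

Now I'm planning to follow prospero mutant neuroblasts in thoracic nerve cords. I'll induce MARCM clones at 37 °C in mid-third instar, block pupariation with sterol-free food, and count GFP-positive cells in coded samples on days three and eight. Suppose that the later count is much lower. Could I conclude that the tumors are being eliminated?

That inference treats a missing signal as a missing cell, although a change of state could give the same result. GFP is my probe, and ageing clone cells could be my dark, still-attached masses. I'd overestimate loss, and perhaps go hunting for a clearance mechanism that doesn't exist. The resemblance is only in the counting, since nothing here shows that my cells are dying.

In fact, about a week after late induction, prospero neuroblasts in these prolonged larvae seldom divide, and many have Miranda but no GFP. Reduced transcription is suspected, though unproven. A lower green count therefore can't establish elimination.

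I'll stain both ages for Miranda, search whole cords for contiguous groups of extra neuroblasts, and count every member, including wholly unlabelled groups. Uninduced larvae should have no such groups. Only if those counts also decline will I pursue cell loss, with direct tests of death and differentiation.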